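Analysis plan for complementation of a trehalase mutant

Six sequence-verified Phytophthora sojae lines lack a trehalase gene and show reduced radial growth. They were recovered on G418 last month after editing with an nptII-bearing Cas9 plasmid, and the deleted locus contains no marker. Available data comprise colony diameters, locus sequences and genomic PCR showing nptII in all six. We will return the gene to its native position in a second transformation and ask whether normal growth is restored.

Rationale. We will reuse G418 in a recipient whose nptII has become completely silent. Incoming nptII can still confer resistance in that background, so genomic PCR will play no part in eligibility. The main threat is partial silencing, which would cause many untransformed survivors to be counted as transformants.

Recipient eligibility. All six lines will enter drug-free subculture immediately, while resistance is most easily lost. A line must then meet three criteria:

1. It makes no growth on 50 μg/ml G418, with wild type and a resistant line tested in parallel. Weak growth counts as failure.
2. Its nptII transcript is undetectable by RT-PCR, in a run where actin amplifies and the resistant line is positive.
3. Its protoplasts regenerate well without drug but yield no G418 colonies when plasmid is omitted.

Failing lines will be set aside or subcultured and retested. If none qualifies, we will adopt oxathiapiprolin selection.

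Transformation. The donor will carry synonymous substitutions at the original guide sites to protect it from any persisting Cas9 and guide. It will be delivered with fresh nptII plasmid, followed by selection at 50 μg/ml. Colonies will count as probable transformants only when the accompanying no-plasmid plates are empty.

Line inclusion. Candidates will be purified through single zoospores and genotyped. Correct replacements will have trehalase transcript measured against wild type at its normal stage of expression. Only expressing lines will enter the comparison of colony diameters with the recipient and wild type, because a silent insert cannot test rescue.

Screening effort. The first batch will supply the correctly edited fraction, e, and the fraction of those expressing, x. To obtain five lines, we will plan to screen 5 ÷ (e × x) colonies, rounded up.

Limitations. Marker reuse has little published support beyond one strain, so our own controls will decide its validity. We will not assume that yield per protoplast matches wild type.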